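Does renewing a treatment renew its effect? Psychologists may play an emotional clip before every block of a choice task. Participants report the intended mood each time, yet its influence on their choices can fall steeply after the first block. The cause is unknown. In general, one sign of treatment can persist while the effect of interest fades.

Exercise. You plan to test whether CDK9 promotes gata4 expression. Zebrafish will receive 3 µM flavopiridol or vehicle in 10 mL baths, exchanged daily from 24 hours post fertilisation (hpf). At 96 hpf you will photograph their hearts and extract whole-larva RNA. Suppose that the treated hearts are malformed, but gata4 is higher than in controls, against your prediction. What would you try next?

Solution. The bath exchanges match the repeated clips. The malformed hearts, like the mood reports, suggest that treatment is still working, while gata4, like the choices, may have lost its first response. The match is imperfect, since heart defects may simply be lasting damage, so you need a direct measure of kinase activity before concluding that CDK9 represses the gene.

Fading alone would not predict an increase, but in these larvae gata4 can be reduced at 48 hpf and elevated at 96. By then, phosphorylation of CDK9's target, polymerase II Ser2, can have recovered despite daily dosing, possibly because Cdk9 protein rises.

Rerun the experiment, taking RNA and protein in the first few hours and at 48, 72 and 96 hpf. Calculate normalised phospho-Ser2 as treated over same-age control. A ratio returning towards one would suggest adaptation. Test your prediction on gata4 from the earliest time at which that ratio is clearly below one.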